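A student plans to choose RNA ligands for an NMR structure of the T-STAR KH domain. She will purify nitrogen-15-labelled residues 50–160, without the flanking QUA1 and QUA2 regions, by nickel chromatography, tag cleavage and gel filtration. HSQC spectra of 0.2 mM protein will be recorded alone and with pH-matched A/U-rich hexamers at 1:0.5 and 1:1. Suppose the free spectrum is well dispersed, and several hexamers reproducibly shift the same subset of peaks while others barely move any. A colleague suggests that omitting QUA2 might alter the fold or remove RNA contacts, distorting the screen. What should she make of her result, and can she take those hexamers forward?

In some STAR proteins, such as SF1 and Quaking, QUA2 extends the RNA-binding surface of the KH domain, so the colleague's question is reasonable. To spoil this screen, though, its removal would have to leave the domain unfolded or unable to bind RNA selectively, and her results argue against both.

A well-dispersed HSQC indicates a folded domain. Several hexamers reproducibly move the same subset of peaks, which points to a defined binding surface. Others barely move any, so the protein discriminates between RNAs of the same length and similar charge. Matching the pH removes a common cause of spurious shifts.

Could missing contacts still matter? A KH domain typically recognises about four nucleotides in its own groove, which a hexamer can cover. Any QUA2 contacts would be expected to add affinity or recognition of neighbouring bases. Their absence might cause her to miss a ligand that depends on them, but it is unlikely to create the selective binding she sees. Moreover, her aim is a structure of the KH domain with RNA, so she is screening the very construct whose complex she intends to solve.

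She should conclude that the isolated domain is folded and binds particular A/U-rich sequences at a common site, and she can take those hexamers forward. The next step is to extend the best titrations to excess RNA, estimate affinities and find the ratio that approaches saturation, since shift size at 1:1 does not by itself rank affinity. Mapping the shifts with backbone assignments should show whether they cluster around the GXXG loop and adjoining groove, as expected. For the structure, she should choose the hexamer that gives a stable, nearly saturated complex with sharp peaks, a single set of bound resonances and clear intermolecular NOEs.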